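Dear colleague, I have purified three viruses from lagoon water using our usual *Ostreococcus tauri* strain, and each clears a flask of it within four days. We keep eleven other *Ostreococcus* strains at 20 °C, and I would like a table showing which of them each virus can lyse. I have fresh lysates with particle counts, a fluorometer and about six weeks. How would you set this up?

Most people would inoculate flasks and score collapse, but lysis depends on assay format. On less susceptible strains, liquid can miss perhaps half of what plates detect, though evidence is limited. Occasionally only liquid shows lysis. So test all twelve strains both ways, sharing lysates, starters, light and temperature. Spot 3 µl in duplicate onto cells in 0.15% agarose and read after seven days. In liquid, add ten particles per cell and follow fluorescence against controls for fifteen days. Give each format its own column, labelling reproducible disagreements assay-dependent.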